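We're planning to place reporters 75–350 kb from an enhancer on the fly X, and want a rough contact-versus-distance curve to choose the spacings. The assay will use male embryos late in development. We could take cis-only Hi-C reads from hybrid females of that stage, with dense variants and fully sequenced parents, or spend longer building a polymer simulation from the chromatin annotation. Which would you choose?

Misassigned haplotypes are the common objection to phased reads, but dense variants and known parents should keep those rare.

The harder issue is using a component measured within an assembly to predict its behaviour in isolation. However cleanly you extract its signal, it still has the shape that the assembly imposed.

Each female X was paired when fixed, whereas your reporters will sit on an X with no homolog. Filtering out inter-homolog reads steepens the curve, but actually removing pairing in a simulation flattens it, probably because one fibre bends more freely than two joined ones. The female curve would therefore probably understate distant contacts relative to near ones, and lead you to drop useful positions.

Choose the simulation, and make pairing an explicit variable. Start with self-avoiding chains of 10 kb, 105 nm beads, with 1.5 kT bending rigidity, −0.1 kT same-state attraction and a density of 0.009 bp/nm³. Check a tethered version against the full female data. Then start the copies apart without tethers, rerun a few hundred trajectories, and count contacts within 160 nm. Choose your spacings from this refolded curve, keeping a generous spread, since it rests on one model and male activity may flatten it further.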